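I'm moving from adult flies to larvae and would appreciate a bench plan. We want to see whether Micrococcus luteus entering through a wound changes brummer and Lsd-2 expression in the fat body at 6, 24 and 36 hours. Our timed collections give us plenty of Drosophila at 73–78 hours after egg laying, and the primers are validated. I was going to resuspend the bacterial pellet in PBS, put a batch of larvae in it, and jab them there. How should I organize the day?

Separate the bacterial exposure from the jab, and do the jabbing under mineral oil. A larva's contents are under pressure, and piercing it in watery liquid often sends fat body and gut through the wound, however fine the needle.

Dip rinsed larvae briefly in concentrated bacteria, piloting the dose for your species. They carry the inoculum with them into a 50 µL oil drop on about eight thicknesses of parafilm. Using a roughly 1 µm tungsten tip, enter abdominal segment 7 or 8 from the side. Chill them on ice for ten minutes without removing the oil, discard any showing extruded tissue, and feed the rest. Later, collect those with a dark clot at the site.

Run sterile-jabbed and unjabbed groups through clean oil and ice for every harvest, since injury alone can move lipid transcripts. Establish infection by comparing 16S rRNA, normalized to a host transcript, with the background in uninfected animals.

I cannot quote a yield, because the support for oil is qualitative. Tally extrusions and overnight survivors in a small batch first.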